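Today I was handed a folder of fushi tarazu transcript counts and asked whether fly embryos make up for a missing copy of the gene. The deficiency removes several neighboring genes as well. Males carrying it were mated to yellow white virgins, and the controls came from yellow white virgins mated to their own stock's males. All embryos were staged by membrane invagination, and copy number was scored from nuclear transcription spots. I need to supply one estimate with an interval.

A quick ratio could overstate compensation if the one-copy embryos had deficiency-carrying mothers, because losing many genes can change the egg and lift zygotic expression. Here, though, the fathers carried the deficiency. Both groups developed from eggs made by yellow white females, so maternal genotype is already matched and the ordinary comparison is the right one.

I will divide the one-copy mean by the two-copy mean to get R, report 2R − 1 as the share of missing expression restored, and resample embryos for the interval. The folder contains everything I need.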